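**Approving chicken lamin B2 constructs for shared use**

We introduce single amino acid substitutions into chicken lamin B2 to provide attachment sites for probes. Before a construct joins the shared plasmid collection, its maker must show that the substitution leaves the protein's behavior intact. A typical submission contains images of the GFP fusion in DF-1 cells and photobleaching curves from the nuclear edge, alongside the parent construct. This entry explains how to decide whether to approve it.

1. **Require parent and mutant both with and without farnesylation.** Block it with a cysteine-to-serine change in CaaX. This step matters most, because membrane attachment can give a defective lamin a normal outline and normal bleaching curves simultaneously.
2. **Match cell line, expression and anchor status in every comparison.** Even the parent loses some rim signal when unanchored.
3. **Count about 200 cells per construct at 24 and 48 hours.** Nuclear accumulation takes time. Record cells as mixed unless the nucleus or cytoplasm holds at least 75% of the signal.
4. **Bleach rim, nucleoplasm and cytoplasm separately.** Pooling confuses altered location with altered mobility.
5. **Test purified protein, since resident lamins can hide defects.** Incubate at 0.1 mg/ml in physiological buffer for an hour, then spin at 12,000 g for 20 minutes. Compare solubility with the parent and a nonpolymerizing control. Pellets may contain aggregates.
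6. **Approve only constructs that pass in both backgrounds.** Failure only when unanchored suggests compensation by the anchor. This precaution rests on sparse fly evidence, so log both outcomes to learn whether it matters in chicken.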